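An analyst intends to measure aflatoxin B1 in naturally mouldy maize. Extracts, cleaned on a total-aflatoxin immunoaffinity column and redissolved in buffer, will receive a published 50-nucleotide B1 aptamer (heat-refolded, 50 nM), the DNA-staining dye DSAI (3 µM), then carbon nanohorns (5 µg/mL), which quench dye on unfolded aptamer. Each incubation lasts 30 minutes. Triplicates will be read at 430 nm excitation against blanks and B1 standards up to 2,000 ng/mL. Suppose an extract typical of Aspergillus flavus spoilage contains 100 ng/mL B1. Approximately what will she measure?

Your analyst's column removes most maize pigments and unrelated mycotoxins, but it retains other aflatoxins, which the aptamer may recognise. What matters is their abundance. Typical A. flavus produces mainly B1, with B2 at roughly a tenth of that level or less, and generally no G toxins. M1 is chiefly an animal metabolite and would be a trace at most. Even full cross-reactivity with B2 would therefore add only around 10 ng/mL.

The cleanup has side effects too. Leftover elution solvent could disturb aptamer folding and dye aggregation, but drying and redissolving removes it. The column and vessel walls may retain some toxin, roughly 10–20%, which a spiked extract would quantify.

The toxin could also fluoresce or adsorb to the nanohorns. However, it barely absorbs at 430 nm, and any interaction with nanohorns or dye occurs equally in the B1 standards.

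She should measure approximately 100 ng/mL. If that is the concentration in the redissolved extract, expect roughly 100–110 ng/mL before ordinary assay scatter. If it is the concentration before cleanup, recovery losses may bring the reading slightly below 100.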